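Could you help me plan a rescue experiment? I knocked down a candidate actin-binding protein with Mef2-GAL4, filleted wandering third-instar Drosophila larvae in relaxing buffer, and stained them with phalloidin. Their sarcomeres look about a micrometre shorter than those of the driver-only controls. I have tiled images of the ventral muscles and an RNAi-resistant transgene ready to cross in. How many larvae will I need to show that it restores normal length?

Your sample size depends on how much of that micrometre survives size matching. Sarcomeres lengthen with growth even within the third instar, so a transgene that merely restored growth could appear to rescue them.

1. Choose one muscle in your images, such as VL3, and measure each fibre between its attachments. Use consistently pinned fillets.
2. Plot sarcomere length against fibre length within each genotype. Labs report mixed results, so confirm the trend in yours.
3. Fix a shared window, perhaps 400–500 µm. Average eligible fibres per larva and check that fibre lengths balance.
4. Take the matched difference, d, and the between-larva standard deviation, s. Detecting full rescue with 80% power at the 5% level needs roughly 16s²/d² larvae per group, and a few more if that number is small.
5. Divide by the fraction of larvae that qualify, and apply the same window to the rescue animals.

If the knockdown itself shortens fibres, also report unmatched results and body mass. Avoid Tubby controls, whose sarcomeres are short, and measure crawling, since reduced contraction can lengthen sarcomeres and imitate rescue.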